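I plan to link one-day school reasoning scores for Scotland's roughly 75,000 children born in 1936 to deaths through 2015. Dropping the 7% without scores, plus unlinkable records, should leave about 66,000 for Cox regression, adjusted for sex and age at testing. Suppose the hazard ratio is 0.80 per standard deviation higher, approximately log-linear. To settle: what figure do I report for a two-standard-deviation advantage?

A Cox model is linear in the log hazard, so hazard ratios multiply across equal increments. A ratio of 0.80 corresponds to a coefficient of about −0.223 per standard deviation, and doubling that gives −0.446. The stated log-linearity justifies this step, and a two-standard-deviation contrast, such as one below the mean to one above, lies well within the data.

The main concern is that children who missed the test might have had both lower ability and poorer health. They number roughly 5,000, against 66,000 analysed, with about 4,000 more lost at linkage. Simply having lower scores and correspondingly higher mortality would leave the slope unchanged. Distortion requires mortality different from what their scores would predict. As a rough illustration, if the missing 7% averaged half a standard deviation lower and had 50% extra hazard beyond that prediction, including them would shift the coefficient by about 0.07 × 0.5 × 0.4, or 0.014. The ratio would move from 0.80 to about 0.79, and the two-standard-deviation figure from 0.64 to about 0.62. Even these fairly pessimistic assumptions change little, and much absence on a single day will reflect ordinary short illnesses. Linkage losses would likewise need a strong joint relationship with score and mortality to matter.

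The figure to report is a hazard ratio of 0.64, or 0.80 squared, meaning a 36% lower mortality hazard for a two-standard-deviation advantage, adjusted for sex and age at testing. Its confidence interval is obtained by squaring both limits of the per-standard-deviation interval. It describes an association with the death rate at a given age among the tested and linked cohort, and should not be presented as a 36% lower probability of having died by 2015.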